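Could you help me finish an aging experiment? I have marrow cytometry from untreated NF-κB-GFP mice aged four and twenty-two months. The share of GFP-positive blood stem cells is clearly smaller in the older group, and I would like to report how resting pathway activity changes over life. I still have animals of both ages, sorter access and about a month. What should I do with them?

Spend them first on endogenous measurements, because your result is compatible with increased signaling. Faint activity may escape the reporter, and strongly activated old cells may differentiate out of your gate.

1. Using fresh marrow, measure phospho-p65 (Ser536) in pooled Lin− Sca-1+ c-Kit+ (LSK) cells, and Il6 mRNA, surface IL-6R and TLR4 in stem cells. Report a decline only if these decrease.
2. Reanalyze each file, comparing GFP in stem cells (CD150+ CD34− LSK) with progenitors (CD34+ LSK). Look for a stem cell shortfall unique to old mice.
3. Check inducibility by giving split LSK samples eight hours with or without LPS (200 ng/ml) plus Pam3CSK4 (1 µg/ml).
4. At each age, seed 500 GFP+ or GFP− stem cells in methylcellulose, replating 5,000 cells on day twelve. Calculate 1 − (GFP+ secondary colonies / GFP− secondary colonies).

Higher endogenous readouts, intact induction and a greater deficit in old mice would favor loss of activated stem cells. That explanation has limited support, from a single reporter line, and confirming it takes fate tracing.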